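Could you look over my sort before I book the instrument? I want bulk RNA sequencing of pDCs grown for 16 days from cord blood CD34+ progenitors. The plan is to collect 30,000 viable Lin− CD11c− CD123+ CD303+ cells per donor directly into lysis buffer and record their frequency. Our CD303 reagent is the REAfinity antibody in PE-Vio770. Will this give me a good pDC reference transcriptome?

As written, your sort would mix pDCs with CD123-intermediate cells that mostly bind the CD303 reagent nonspecifically. REAfinity's engineered Fc does not prevent this, and a fluorescence-minus-one control misses it by leaving that reagent out.

Your conjugate needs both human IgG and True-Stain Monocyte Blocker to reduce the signal significantly. Before sort day, test that pair on spare cells beside no block, your current block, IgG only, TruStain FcX only, and IgG plus TruStain. Titrate your IgG, block before adding antibody, and plot CD303 for each CD123 population. Look for intermediate cells going dark while high cells stay bright. Should the intermediate cells stay positive, sort some and assay CLEC4C, the CD303 transcript, before believing the stain.

After a selective drop, CD123-high cells retaining CD303 are the first gate to try. It is an unvalidated choice that sacrifices a few TLR9-responsive cells and likely precursors, so collect the intermediate fraction separately if those interest you. Sort with the successful block, and keep cells that lost CD303 out of both your pDC libraries and your frequency.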